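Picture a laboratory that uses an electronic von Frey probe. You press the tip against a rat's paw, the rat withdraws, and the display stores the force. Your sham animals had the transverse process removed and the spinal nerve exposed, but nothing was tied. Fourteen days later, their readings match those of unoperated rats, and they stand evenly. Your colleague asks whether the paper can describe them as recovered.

Notice that the probe stops at withdrawal. A paw can have a normal threshold and still overreact to stronger forces. So add filaments reaching well above threshold, and grade each reaction from 0, for nothing, to 4, for licking or biting. Take the area under the curve beyond the preoperative threshold, subtract its preoperative value, and compare that change with the change in naive rats. An operated-side excess indicates lingering hyperalgesia. Findings differ between laboratories, so test your own shams before you write "recovered."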